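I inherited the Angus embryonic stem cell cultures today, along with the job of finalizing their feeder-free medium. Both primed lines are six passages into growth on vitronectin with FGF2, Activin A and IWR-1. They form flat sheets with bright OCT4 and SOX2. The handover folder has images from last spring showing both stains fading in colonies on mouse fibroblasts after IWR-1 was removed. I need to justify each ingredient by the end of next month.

Those fading colonies were sitting on fibroblasts, and my cells are not. If the fibroblasts supplied the WNT that IWR-1 counters, the reason for adding it may have left with them. I actually expect bovine cells on vitronectin with FGF2 and Activin A to hold both markers for at least four passages without it. Other groups' results are inconsistent, though, so I need to see it here.

Simple removal would leave me wondering whether the cells had become insensitive to WNT. I will therefore grow each line with and without 2.5 µM IWR-1, each with and without the agonist CHIR99021 at 3 µM. A feeder plate without inhibitor will be my positive control. At passage five I will compare growth and staining.

Among the vitronectin wells, only those given agonist alone should go dark. If plain withdrawal does too, IWR-1 stays while I look for surviving fibroblasts or WNT from the cells themselves.

Even a clean result would not prove where the WNT came from. I will also want long-term culture, karyotypes and differentiation before deleting the ingredient.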